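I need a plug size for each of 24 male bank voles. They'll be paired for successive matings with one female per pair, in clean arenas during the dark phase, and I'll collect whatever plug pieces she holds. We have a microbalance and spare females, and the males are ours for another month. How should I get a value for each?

You want individual amounts from a place where two individuals have left the same substance. Such deposits can merge and then come apart at a new boundary, so sorting the lumps may not sort the contributors.

In these voles, the lump at the cervix can include both males' material, leaving only part of the second male's at the rear. Going by position would undercount him and overcount what remains from the first.

Even cleanly parted pieces therefore can't be trusted to give individual plug masses. Note their positions, weights and total, mark both males' values as missing in suspected mixtures, and report the number. Use your spare month for the real measurement: rest every male at least seven days, give him a single mating with an unmated female, and assign that plug's whole weight to him.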